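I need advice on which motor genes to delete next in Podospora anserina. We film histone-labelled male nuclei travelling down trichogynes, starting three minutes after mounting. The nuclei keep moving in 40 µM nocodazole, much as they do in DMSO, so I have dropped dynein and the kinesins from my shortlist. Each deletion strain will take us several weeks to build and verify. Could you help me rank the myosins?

Keep dynein and the kinesins on your list, because those nuclei may still have had tracks. Podospora bundles can survive even 175 µM nocodazole, and immediate clearance takes about 350 µM. Make a 33 mM stock in DMSO and mount tubulin-GFP trichogynes in roughly twofold steps from 30 to 350 µM, with matched solvent controls. Labs' findings vary, so see for yourself which dose first removes bundles within your three minutes. Refilm the nuclei at that dose before choosing genes. If they stop, and restart after washout, prioritize microtubule motors.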